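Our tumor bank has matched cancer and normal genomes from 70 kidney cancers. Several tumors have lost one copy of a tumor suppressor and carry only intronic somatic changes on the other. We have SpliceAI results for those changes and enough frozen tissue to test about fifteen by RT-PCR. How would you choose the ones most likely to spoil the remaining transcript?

Give branchpoint candidates their own queue. SpliceAI can assign them small or zero scores despite real damage, so a more generous threshold will not retrieve them all.

Start with every reliable somatic call and annotate it against both measured and predicted human branchpoints. Take substitutions and deletions that cover a branchpoint or either of the two preceding transcript bases, requiring a score of at least 3 out of 10 if you use BPHunter. Test motif deletions and branchpoint or −2 changes first, particularly in introns with a single known site.

Next, inspect the stretch from branchpoint to natural acceptor for newly created acceptor dinucleotides, regardless of strength. Allocate tissue to both categories beside your high SpliceAI hits, and keep the rankings apart.

Assay for skipped exons and partial or complete intron retention. Normal cells and nonsense-mediated decay can mask either outcome.

This approach was built for inherited variants and copes badly with insertions. Its yield in tumors is uncertain, so first verify that your workflow finds published examples from each category.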